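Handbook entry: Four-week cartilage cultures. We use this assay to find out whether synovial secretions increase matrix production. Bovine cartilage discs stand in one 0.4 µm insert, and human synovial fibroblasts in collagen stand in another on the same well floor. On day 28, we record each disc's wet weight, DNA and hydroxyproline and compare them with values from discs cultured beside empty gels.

Test the discs for human cells before interpreting any bulk measurement. Fibroblasts can colonize a nearby insert by about week three despite fine membranes. Experience elsewhere is mixed and these precautions are unvalidated, so establish whether it happens in your plates.

1. Include source gels paired with empty inserts. Cells in a blank prove crossover, although their absence does not clear wells containing cartilage.
2. Examine floors, walls and discs weekly, because timing shows whether any benefit preceded incoming cells.
3. Photograph discs before lifting them, because handling can strip a coating. Stain both membrane faces and the floor for nuclei to locate stray cells.
4. Run human-specific PCR on part of every disc, surface included, with source gel and unexposed cartilage as controls. This step matters most, because weight, total DNA and hydroxyproline count newcomers and their matrix as cartilage.
5. Report the fraction of positive wells and analyze with and without them, so their influence is visible.
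6. If any are positive, try hanging inserts and retest, since the shared floor is a possible route.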